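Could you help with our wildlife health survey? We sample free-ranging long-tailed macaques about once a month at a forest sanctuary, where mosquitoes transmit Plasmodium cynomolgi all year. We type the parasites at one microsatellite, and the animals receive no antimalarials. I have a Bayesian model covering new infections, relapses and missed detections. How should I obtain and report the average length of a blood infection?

Fit your model, but expect an answer that is too short. Your marker cannot separate persistence from same-allele relapse, so one prolonged infection may be reconstructed as several quick ones, which also shrinks time to relapse. That tendency is known from vivax simulations, so test it for your parasite. Simulate your sampling with true means up to several times your estimate, varying detection and relapse rates, and refit without changing priors. Report all means that give results resembling yours. Unless long durations are recovered, write "probably at least this long", and don't treat the upper credible limit as a maximum.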